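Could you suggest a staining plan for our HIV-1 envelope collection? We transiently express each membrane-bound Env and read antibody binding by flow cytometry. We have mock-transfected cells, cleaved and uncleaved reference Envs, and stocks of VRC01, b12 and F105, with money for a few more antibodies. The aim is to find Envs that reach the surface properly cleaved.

Spend first on 2G12 and PGT121, which report expression largely regardless of cleavage. You need both because some isolates lack one epitope. Your present antibodies all target the CD4 binding site, where glycan shielding can nearly abolish staining even by an antibody that neutralizes the isolate. A VRC01/F105 ratio could therefore discard a good Env.

1. Add PGT151, PGT145, b6 and 39F, and titrate the panel.
2. Subtract mock fluorescence throughout, then divide each signal separately by the expression signal. Take thresholds from your references, using the same marker.
3. Retain Envs that bind PGT151 well and the non-neutralizers F105, b6 and 39F poorly, regardless of VRC01 or b12. PGT145 binding adds support but isn't required.
4. Reject strong binders of the non-neutralizers as uncleaved or open. Hold expressed Envs that bind neither group as undecided.
5. Test retained and undecided Envs beside matched cleavage-defective mutants, looking for more non-neutralizing binding in the mutant at equal expression.
6. Pull down plasma membrane Env with a cleavage-independent antibody. Efficient cleavage gives mostly gp120 when blotted beside your uncleaved reference.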